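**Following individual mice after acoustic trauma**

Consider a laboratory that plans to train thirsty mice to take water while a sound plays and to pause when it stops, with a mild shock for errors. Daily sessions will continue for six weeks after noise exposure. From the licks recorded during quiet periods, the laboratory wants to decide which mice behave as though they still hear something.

Tinnitus-like licking persists in many noise-exposed rats despite weeks of daily, mild, capped, intermittent shock, while shams stay suppressed. Removing the shock is therefore no automatic safeguard. In spaced, shock-free sessions, even sham rats exceed their baseline cutoff, although few animals support this finding. These patterns come from adult male rats, so they need checking in mice. Start by retaining the capped training shock, and run trained sham mice on the same schedule and days. Use the baseline cutoff if they stay within it. Otherwise, judge exposed mice against the time-matched shams' range.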